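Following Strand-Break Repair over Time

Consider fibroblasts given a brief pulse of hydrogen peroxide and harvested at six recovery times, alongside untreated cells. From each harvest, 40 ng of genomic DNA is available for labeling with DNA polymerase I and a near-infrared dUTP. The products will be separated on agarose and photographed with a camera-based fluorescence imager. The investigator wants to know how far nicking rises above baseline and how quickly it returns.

The most important operation comes between labeling and loading. Dye-dUTP preparations may include fluorescent impurities that end up at the same gel position as genomic DNA. Neither a camera nor a laser scanner can tell from the band which fluorescence was incorporated. Direct loading therefore raises the whole curve and understates the fold rise, even when free nucleotide is well resolved. Calibration merely converts the excess light into excess apparent label.

1. Select CF680R-dUTP, whose stronger signal suits inputs below 100 ng. Expect it to need cleanup. Atto680-dUTP serves for 100–500 ng and needs cleanup in some batches.
2. Assemble the time-point reactions, a control lacking polymerase and a control lacking DNA. Give them all the full quantity of dye.
3. Stop the reactions and put every one, controls included, through a P30 gel-filtration spin column. Small molecules remain in the resin. Load the DNA that flows through.
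4. For each dye batch, also load unpurified controls. The DNA-free lane exposes comigrating material, and the polymerase-free lane additionally reveals dye adhering to DNA. Both should be almost dark after purification, which must otherwise be repeated. The column is dispensable only when unpurified controls are negligible against the faintest sample.
5. Quantify the recovered DNA so that uneven losses are not mistaken for repair.
6. Image an in-gel dye calibration at the same exposure. Dye per microgram equals (sample intensity − no-polymerase intensity) / (calibration slope × micrograms of DNA in the band).
7. Verify a linear response using mixtures of damaged and untreated DNA at a fixed total mass.
8. Plot each value relative to untreated cells against recovery time.

One nick can acquire several labels, so absolute counts require a standard of known nick density. Evidence for the impurities is confined to these two dyes on agarose. For other reagents or gels, let step 4 decide.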